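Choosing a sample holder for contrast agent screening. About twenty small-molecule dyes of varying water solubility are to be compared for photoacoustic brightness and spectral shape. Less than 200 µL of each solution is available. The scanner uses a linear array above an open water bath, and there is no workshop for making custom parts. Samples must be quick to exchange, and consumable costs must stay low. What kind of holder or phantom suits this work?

Use short lengths of thin-walled plastic tubing stretched across a simple frame in the water bath. Tubing with a 0.5 to 0.6 mm bore holds only 20 to 30 µL per 10 cm, leaving enough for repeats, and a fresh piece for each dye prevents carryover. Polyethylene is cheap and transmits sound well. FEP is better for aggressive solvents, although it reflects more sound and dyes may still stick to it.

Make the frame from a pipette tip box with holes pierced in opposite sides, or from weighted toy bricks. Run four or five tubes 5 mm apart at the array's elevation focus, crossing the imaging plane so that each appears as a spot. Keep them at least 2 cm above the bottom to separate echoes. Load with a gel-loading tip or blunt needle, and seal the ends with putty above the waterline. The ultrasound image helps reveal bubbles.

Include a solvent blank and a stable reference, such as diluted India ink, in every scan. First fill every position with ink, because illumination varies across the array and can otherwise change your ranking. Then measure three fills per dye in 5 to 10 nm steps, correcting for pulse energy and repeating the first wavelength to check for bleaching.

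Use one solvent throughout, since its thermal properties strongly affect the signal. DMSO will probably dissolve the whole set, while buffer with a few percent DMSO and albumin better predicts biological performance. Start around 20 to 50 µM, spin out any precipitate and measure absorbance, so that you can report brightness both per mole and per unit absorbance.

Narrow tubing can itself alter a spectrum. Aqueous ICG sticks to PTFE and seems to aggregate there, redshifting and evening out its bands. Other dyes and plastics may differ, so compare each spectrum with its absorbance curve. If a dye disagrees while a stable standard such as nickel sulfate agrees, look for a ring that the standard lacks, or signal left after flushing. If you find either, try another tube material.

A single fixed tube, flushed between samples, gives better reproducibility for close comparisons, provided the dyes rinse out. For testing the best few at depth, embed the tubing in 1.5% agarose with about 1% lipid from Intralipid. Avoid bare gel wells, which let small dyes diffuse away, and glass capillaries, which reverberate.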